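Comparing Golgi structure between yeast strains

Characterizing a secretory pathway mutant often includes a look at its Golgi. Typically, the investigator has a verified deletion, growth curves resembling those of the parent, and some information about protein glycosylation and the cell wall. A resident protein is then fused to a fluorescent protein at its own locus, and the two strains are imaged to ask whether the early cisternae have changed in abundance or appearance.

Select a resident outside the pathway that the mutation impairs, preferably one already tagged successfully in that mutant. Where mannosylation or the wall is affected, this excludes Anp1, Mnn9 and their substrate supplier Vrg4. For ecm9Δ, the starting choice is Yol107w with C-terminal 3×EGFP.

The familiar enzymes carry two risks. A mutant with normal growth may fail to yield the tagged strain, probably because the tag slightly reduces enzyme activity. Defective retrograde transport can also deplete them from the Golgi, so that a viable fusion of any size understates the number of cisternae. How often this happens beyond ecm9Δ is unknown, and both remain suitable when glycosylation and recycling are intact.

Build the strains in parallel, using SEC7 as a tagging control, and abandon a candidate that alone fails specifically in the mutant. Establish cis identity against Anp1 in the parent, and examine the marker alongside Sec7 in each background. Interpret counts only after measuring cellular and punctate fluorescence, and require that reintroducing the gene corrects the phenotype.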